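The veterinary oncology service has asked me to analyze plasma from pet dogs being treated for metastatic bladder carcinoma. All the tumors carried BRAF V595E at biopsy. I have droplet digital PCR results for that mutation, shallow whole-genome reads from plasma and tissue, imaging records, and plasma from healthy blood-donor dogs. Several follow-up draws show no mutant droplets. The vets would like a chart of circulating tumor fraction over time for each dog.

What do I plot for the visits without mutant droplets? Entering zero would let BRAF speak for the entire genome, and those draws could still hold plenty of tumor DNA. I will run ichorCNA with canine GC and mappability files, a canine normal panel and low-purity initialization.

I cannot take its small values literally either. In human plasma it may stall around 5%, or it may reach zero while variants remain detectable. I do not know how it will behave in our dogs, so finding our floor deserves most of my effort.

I will withhold some donors from the panel and score them as unknowns. Since they may read lower than patients with little disease, I also need draws whose low burden is supported by evidence beyond BRAF, including imaging. Among the positives, I will check correlation within each allele fraction quartile, so that heavy shedders cannot conceal a flat bottom end. Points on a plateau get labeled unquantifiable.

A BRAF-negative draw far above that floor stays on the chart as plausibly real. I will ask whether its copy number pattern matches the biopsy and adjacent visits, and whether the dog was worsening. I will also calculate the chance of an empty sample, exp(−300 × ng assayed × expected allele fraction). The 300 is human genome copies per nanogram, which is slightly conservative for the smaller dog genome. A tiny probability rules out low input without telling me the actual cause.

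If the vets need lower values, I will train a random forest against PCR allele fraction. Its inputs will be arm-level aneuploidy summaries, normal-mixture weights for fragment length, and two leading principal components of GC-corrected short-to-long ratios (100–150 bp over 151–220 bp, in 5 Mb bins). It will predict roughly half the tumor fraction if the mutation is diploid and heterozygous. Because I am borrowing a human approach, I will hold out whole dogs and examine the low range separately before charting any predictions.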